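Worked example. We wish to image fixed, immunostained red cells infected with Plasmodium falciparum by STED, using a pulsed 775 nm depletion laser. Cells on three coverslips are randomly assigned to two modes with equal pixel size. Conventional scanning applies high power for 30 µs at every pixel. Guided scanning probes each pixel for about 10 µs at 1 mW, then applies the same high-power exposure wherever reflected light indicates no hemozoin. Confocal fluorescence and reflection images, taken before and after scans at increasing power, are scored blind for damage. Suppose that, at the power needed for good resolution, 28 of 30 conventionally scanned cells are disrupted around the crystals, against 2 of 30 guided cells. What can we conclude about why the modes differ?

Random assignment and blind scoring make 93% damage against 7% a convincing effect of scan mode. Hemozoin absorbs at 775 nm far more strongly than its surroundings, and the damage centres on the crystals, as expected from local heating.

Guided scanning also adds a 10 µs low-power interval at each pixel. Could cooling during that interval explain the protection? For that to work, damage would have to depend on heat building up over successive pixels. With water's thermal diffusivity of about 0.14 µm²/µs, heat leaves a submicron crystal in roughly a microsecond. An illuminated crystal therefore approaches its peak temperature early in a single 30 µs exposure, whether or not a pause came first. Pixels without hemozoin absorb little and receive the same high-power exposure in both modes, so the pause cannot account for such a large difference.

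Guided scanning protects the cells because it keeps the high-power depletion beam off the hemozoin, allowing most to be imaged intact at the power needed for good resolution.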